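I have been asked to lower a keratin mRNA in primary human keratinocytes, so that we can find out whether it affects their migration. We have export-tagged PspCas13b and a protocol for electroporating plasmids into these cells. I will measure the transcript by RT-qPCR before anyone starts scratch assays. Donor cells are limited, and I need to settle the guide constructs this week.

Most people would clone a spacer behind U6 and discard it if knockdown looked poor. That can waste a usable site. In transiently transfected human cell lines, cytosolic Cas13b performs worse with U6 guides than with guides from a modified U1 cassette, both on reporters and on endogenous KRAS mRNA. U6 guides for CasRx stay mainly nuclear. Cas13b may suffer in the same way, or U1 may just provide more intact guide.

Primary cells lie outside those conditions, so I will compare the two cassettes before committing our donor stock.

1. I will choose a 30-nucleotide spacer against the keratin transcript.
2. For the U1 version, I will start with about 400 bp of the human U1 promoter and set the first transcribed nucleotide to adenosine.
3. I will swap the entire snRNA body for the spacer and direct repeat. Stem-loop 4 must go, as must the Sm site, which signals nuclear re-import.
4. I will retain the native downstream region and 3′ box.
5. I will clone the identical spacer behind U6 and make a non-targeting control for each promoter.
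6. I will deliver equal guide doses with the same amount of export-tagged PspCas13b. The protein belongs in every sample, and U1 guides are scarce without it.
7. I will measure keratin mRNA in replicate, comparing each guide with its own control.

I can fix the decisions now. If both versions fail, I have learned nothing about the promoters and will check the spacer and Cas13b expression. If U6 clearly works and does at least as well as U1, I will keep it. If U1 gives deeper knockdown, that will not tell me why, but it is all I need to choose U1 for the migration assays.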